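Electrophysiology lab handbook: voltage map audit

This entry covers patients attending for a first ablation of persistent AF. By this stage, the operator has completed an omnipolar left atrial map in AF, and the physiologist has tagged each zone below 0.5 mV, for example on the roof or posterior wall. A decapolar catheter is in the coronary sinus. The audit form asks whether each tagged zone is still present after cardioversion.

Acquire bipolar maps at both 600 ms and 250 ms before marking any zone absent. Slow pacing hides rate-dependent low voltage, which accounts for something like nine in ten apparent disappearances.

1. Map at 600 ms first, pacing the proximal coronary sinus before delivering lesions. Starting fast risks reinducing AF.
2. Repeat at 250 ms with the same catheter, settings, site and density, so that only rate differs.
3. Keep only beats with 1:1 capture, so that the atrial rate is known. Pause if pressure drops.
4. If 250 ms is unsustainable, log the shortest tolerated interval and audit that case separately, because zones may remain hidden.
5. Match points within 3 mm and use 0.5 mV everywhere, so that the maps are comparable.
6. Enter "fixed" for zones low at 600 ms, "functional" for those low only at 250 ms, and "unconfirmed" for those normal at both. Without a fast map, a zone normal at 600 ms is "indeterminate", since rate dependence went untested.
7. Divide fixed plus functional by all zones tested at both rates, because both classes were reproduced. Do not treat this as grounds for ablation, whose benefit here is unproven.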